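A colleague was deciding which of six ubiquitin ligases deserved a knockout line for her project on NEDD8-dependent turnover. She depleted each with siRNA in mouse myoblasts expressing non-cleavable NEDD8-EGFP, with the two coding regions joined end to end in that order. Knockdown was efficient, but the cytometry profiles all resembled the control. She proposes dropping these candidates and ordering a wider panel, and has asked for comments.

She should keep all six for now. With NEDD8 abutting its N-terminus, EGFP stays mostly dark in mammalian cells, so real stabilization could leave those profiles unchanged. She needs an eight-residue linker, which can restore the signal without sacrificing fast degradation.

Because that remedy has had little testing, she should confirm it in her myoblasts. After three hours with or without 10 µM MLN7243 to force accumulation, she should divide the fluorescence difference by the band intensity difference on a quantitative GFP blot. Once that value approaches a working destabilized GFP's on the same blot, she can repeat the knockdowns.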